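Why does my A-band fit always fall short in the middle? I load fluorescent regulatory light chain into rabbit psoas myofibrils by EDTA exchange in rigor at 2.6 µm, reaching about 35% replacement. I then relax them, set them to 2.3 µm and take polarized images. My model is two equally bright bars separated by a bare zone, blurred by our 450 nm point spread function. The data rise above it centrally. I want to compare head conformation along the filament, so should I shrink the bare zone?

Your exchange happened in rigor at 2.6 µm, and that geometry sets the labeling whatever length you image at. Thin filaments of about 1.1 µm stopped 0.2 µm short of the M-line, so much of the proximal P-zone was free of overlap. Light chain tends to incorporate best there, as troponin C does in the I-band. You might expect strained cross-bridges to exchange faster, but lattice crowding seems to be the stronger influence.

Keep the bare zone fixed, since shrinking it would disguise extra label as altered structure. Give the P-, C- and D-zones their own densities, ρ, and allow about 10% nonspecific binding initially. Your point spread function (PSF) will merge two bright P-zones into one central hump.

Get conformation from the brightness-normalized order parameter P2, calculated from the four polarization combinations. Fit its zonal values through observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], with ⊗ denoting convolution.

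Experience varies among labs, so check that free densities actually remove your residual, and see whether P2 changes when you restore uniform labeling.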